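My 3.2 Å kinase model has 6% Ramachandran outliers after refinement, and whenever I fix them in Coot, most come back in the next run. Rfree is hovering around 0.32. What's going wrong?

Most likely the backbone is under-restrained. At 3.2 Å the density barely locates the carbonyls, so refinement can undo your fixes while fitting noise. Restrain to a high-resolution structure of the same kinase, or a confident AlphaFold model. In REFMAC, keep automatic weighting and run 40 cycles with ProSMART restraints, then 20 with jelly-body alone at sigma 0.01 to relax the model into the data. Riding hydrogens tend to raise REFMAC's Rfree slightly at this resolution, so use MAKE HYDR NO, and compare runs with and without them if clashes persist. In Phenix, use reference-model and secondary-structure restraints with weight optimisation. Include NCS if you have it, and regenerate any restraints made from your old coordinates, since they will pull the errors back.

That refinement is also your quickest test. Scattered outliers should largely disappear, while persistent clusters suggest a building error, usually a flipped peptide or register shift. Superpose the reference, check the sequence against bulky side chains, and rebuild the whole stretch with Coot's Ramachandran restraints on. ISOLDE is excellent if Coot struggles.

If the survivors sit in weak density, you are probably modelling disorder. Check the activation loop, glycine-rich loop and αC helix, and delete what you cannot trace. Before removing an outlier in good density, check the reference, as the HRD arginine is often strained.

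Aim for under 0.5% outliers, leaving Ramachandran restraints in refinement until last because they can hide errors. If Rfree stays near 0.32, try one TLS group per lobe and check for anisotropy and twinning with Xtriage.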